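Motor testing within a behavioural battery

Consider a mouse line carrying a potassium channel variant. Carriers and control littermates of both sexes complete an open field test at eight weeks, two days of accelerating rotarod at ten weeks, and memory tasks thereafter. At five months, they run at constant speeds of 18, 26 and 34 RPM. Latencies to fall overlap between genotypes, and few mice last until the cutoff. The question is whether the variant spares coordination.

The answer turns on the two days at ten weeks. Accelerating trials are training for constant-speed tests, and poorly coordinated mice that can still learn may close the gap at every speed. Both genotypes had the same practice, but they need not have profited equally. Neither fast rotation nor scores below the cutoff exclude this, and learning cannot be assumed to vanish over months.

Begin by tabulating each animal's earlier trials and ages. Then run untrained littermates at five months. If none remain, challenge the original mice with a rapidly reversing rod, and repeat the constant speeds that week so that ageing is not mistaken for an uncovered deficit. Inspect each trial and sex before averaging.

Impairment only in untrained mice or on the reversing rod points towards compensation, whereas normal performance there supports intact coordination. Evidence for such masking is limited, so earlier practice does not prove that anything is hidden. Until the checks are done, write: "Latencies did not differ detectably in rotarod-experienced mice; compensation through earlier training cannot be excluded."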